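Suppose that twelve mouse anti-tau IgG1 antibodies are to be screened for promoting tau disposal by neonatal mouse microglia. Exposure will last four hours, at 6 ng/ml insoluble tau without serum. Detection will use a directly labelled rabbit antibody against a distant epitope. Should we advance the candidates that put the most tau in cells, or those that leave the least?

Many would worry about a secondary antibody picking up the mouse candidates, but direct labelling means that there is none.

The harder issue is that loading and unloading run together throughout the exposure, so slow unloading can pass for good loading. Fly cells treated with an actin inhibitor take in less fluorescent dextran, yet eventually match controls because they also release less. For tau, unloading is lysosomal digestion, and choosing the fullest cells risks choosing the antibodies that clear least.

Take the second course. Fc-competent IgG1 can reduce staining here to about 0.3–0.7 of control, while complexes denied Fcγ receptor engagement give about 2, probably because they go largely undigested. Rank by the reduction in tau spot area per viable cell against isotype, over several doses and three preparations. Because blocked entry could also leave little tau, retest hits with anti-CD16/CD32, added 1.5 hours earlier at up to about 3 µg/ml. Staining should rebound.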